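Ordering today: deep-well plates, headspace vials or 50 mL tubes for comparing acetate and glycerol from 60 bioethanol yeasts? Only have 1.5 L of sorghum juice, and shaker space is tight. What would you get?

I'd get 20 mL headspace vials and run them unshaken with 6 mL of juice each. Sixty strains in triplicate use 1.08 L, leaving enough for starters, controls and repeats. Shaking small vented vials adds oxygen and can worsen replicate agreement and, at low fills, inflate acetate. This varies between setups, so first compare acetate levels and scatter in six still and six shaken vials of your reference yeast.

1. Order about 250 vials with septum caps, fine needles for venting and 0.2 µm filters for HPLC samples.
2. Pool, clarify and pasteurise the juice, freezing whatever you aren't using, as it spoils quickly.
3. Pitch about ten million cells per mL and incubate at 30 °C with a needle through each septum. Flush the headspace with nitrogen if you have it, since oxygen shifts both acetate and glycerol.
4. Run three randomised batches, each with every strain, a reference yeast and an uninoculated blank.
5. Weigh until losses level off, usually in two to four days. Measure residual sugar and ethanol too, and compare yields per gram of sugar consumed so that stalled strains don't look like winners.

Deep-well plates are better if you have hundreds of strains or several conditions, but evaporation and uneven oxygen can distort the ranking. The 50 mL tubes would be mostly air at the volume you can afford, so save those for confirming your best three at about 25 mL each.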